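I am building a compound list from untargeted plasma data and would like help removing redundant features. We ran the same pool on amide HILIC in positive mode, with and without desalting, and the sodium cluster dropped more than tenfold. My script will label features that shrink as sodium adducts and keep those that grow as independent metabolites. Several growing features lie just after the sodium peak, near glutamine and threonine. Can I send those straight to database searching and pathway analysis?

Hold those back, because some may be adducts of the amino acids beside them. Your filter assumes that adduct area tracks sodium supply. It actually reflects recovery, ionization efficiency and adduct fraction multiplied together. Desalting relieves suppression while leaving enough sodium to form adducts, which is probably why [M+2Na−H]⁺ peaks of late, polar amino acids can grow. Expect shrinkage only among the earliest, least polar amino acids, such as phenylalanine. Your script could therefore pass duplicates into the pathway analysis as new compounds.

1. Remove direction of change from the annotation rule.
2. Plot m/z 226.95 and mark features within or behind the sodium band.
3. Search for partners 21.982 and 43.964 above each protonated ion, corresponding to [M+Na]⁺ and [M+2Na−H]⁺.
4. Require matching retention and similar peak shapes, and confirm important assignments with standards.
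5. Collapse confirmed groups into single compounds before searching.

This behaviour is not widely established, so check it by comparing the absolute areas of your known glutamine and threonine adducts between preparations. Also review disappearing features, since cation exchangers can trap real metabolites such as choline.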